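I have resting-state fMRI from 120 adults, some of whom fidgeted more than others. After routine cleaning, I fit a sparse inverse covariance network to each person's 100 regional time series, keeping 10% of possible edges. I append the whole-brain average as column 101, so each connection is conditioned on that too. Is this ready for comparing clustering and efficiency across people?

Regress that average out first. Graphical lasso is sensitive to motion at about 5–25% density, becoming largely insensitive only in denser graphs. Expect your extra column to leave this unchanged, whereas prior regression reduces it. For each region, fit x = a + b·g + e by least squares, where g is the average, and build the network from the residuals e. Keep an unregressed version too, since removal can distort group differences. The evidence is limited, so correlate each metric with mean framewise displacement in both versions.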